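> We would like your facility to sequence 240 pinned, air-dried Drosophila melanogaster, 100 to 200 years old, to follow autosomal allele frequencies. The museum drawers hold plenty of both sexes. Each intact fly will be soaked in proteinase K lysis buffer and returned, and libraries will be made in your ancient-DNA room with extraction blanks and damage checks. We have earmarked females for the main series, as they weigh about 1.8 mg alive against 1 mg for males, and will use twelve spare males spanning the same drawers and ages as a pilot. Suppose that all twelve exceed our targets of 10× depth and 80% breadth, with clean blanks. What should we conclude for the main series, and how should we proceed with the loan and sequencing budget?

Twelve successes out of twelve would show that the extraction and library methods work on males from these drawers. Age and storage are covered by the pilot's spread, and clean blanks argue against laboratory contamination. Sex chromosome dosage matters little for autosomal frequencies. The remaining question is whether success in males carries over to females.

The tempting argument is that females are nearly twice as heavy, making males the harder test. However, those are live weights, and sequencing depends on the DNA that survived drying and can leave an intact body. Much of a female's extra mass is abdomen, including yolky eggs with little nuclear DNA for their size. A larger, wetter body also tends to dry more slowly on the pin, giving nucleases and gut microbes longer to act. Females could therefore yield shorter fragments or a smaller proportion of fly DNA, though laboratories report mixed results on the effect of body size. This is a plausible risk, not an established difference, and a male pilot cannot reveal it.

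Extra starting material might compensate, since ovaries also contain DNA-rich nurse cells, but quantity cannot rescue fragments too short to map. Deeper sequencing could offset microbial DNA at a price, but cannot restore missing library complexity. The planned damage checks would expose trouble only after extraction, possibly with the loan and budget already committed. Returning the fly does not return its DNA, so an unproductive soak has a lasting cost.

A female pilot could settle the matter, but the study has no stated need for females. Both sexes carry two copies of each autosome, males are plentiful, and males have already exceeded the targets. Greater weight was only a proxy for a yield that has now been measured directly.

The pilot thus gives good confidence in males and leaves females untested. The loan should be changed to males across the same drawers and ages, with sequencing costed from the pilot's raw reads per unit of unique autosomal coverage. Because twelve successes remain compatible with a failure rate of up to about one in five, the loan and budget should include a replacement reserve of roughly that size.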